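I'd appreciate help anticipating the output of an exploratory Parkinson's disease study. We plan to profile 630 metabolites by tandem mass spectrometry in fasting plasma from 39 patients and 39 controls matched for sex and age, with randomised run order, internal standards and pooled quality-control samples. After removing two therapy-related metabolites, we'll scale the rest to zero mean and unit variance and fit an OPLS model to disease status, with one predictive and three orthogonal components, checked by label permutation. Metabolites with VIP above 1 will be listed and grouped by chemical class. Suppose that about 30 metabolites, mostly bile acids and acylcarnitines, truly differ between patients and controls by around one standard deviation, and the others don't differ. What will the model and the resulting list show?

Let's imagine that the quality controls are tight and the permutation test passes, yet most of our list fails to replicate. Where could that happen? Permutation asks whether the model as a whole contains signal, and says nothing about each selected metabolite. VIP is scaled so that its mean square is one, which makes our cutoff simply a test of above-average importance.

We can size this roughly, using predictive VIP, which tracks each metabolite's correlation with disease. A difference of one standard deviation gives a correlation near 0.45, or 0.2 when squared. With 78 people, each unchanged metabolite has an expected squared correlation of about 1/77. Averaging 30 real and 598 null metabolites gives about 0.022, so VIP exceeds one at a correlation of about 0.15. Null correlations scatter with a standard deviation near 0.11, so almost a fifth pass. That gives us roughly 110 false entries. Correlation among metabolites, or including the orthogonal components in VIP, will shift the count without curing the problem.

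Grouping by class can then make the noise look biological. Related lipids move together, so one chance imbalance can bring in a whole block of triglycerides or phosphatidylcholines, especially if those classes dominate the panel.

We should therefore expect a striking fitted separation, partly from overfitting, with weaker but real cross-validated prediction and probably a passed permutation test. The list will hold roughly 140 metabolites, including nearly all 30 true ones, with around four-fifths of its entries false. Bile acids and acylcarnitines should concentrate near the top, followed by a long tail that would largely change in another cohort. For the reported list, we should use per-metabolite tests at a 5% false discovery rate, which should recover roughly 25 true differences with only one or two false ones, and judge each class against its share of the panel.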